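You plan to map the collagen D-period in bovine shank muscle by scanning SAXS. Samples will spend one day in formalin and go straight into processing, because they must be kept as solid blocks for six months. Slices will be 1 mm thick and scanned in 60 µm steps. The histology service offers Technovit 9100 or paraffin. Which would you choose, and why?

The obvious worry is deterioration during months in fixative, but these samples leave formalin after a day.

What matters more is that a molecular repeat will be measured only after the tissue's water has been replaced with a solid. Such processing can move or disorder material even while keeping its outline, and different routes spare different things. In Alzheimer's model mice, for instance, plaques that look compact after Bouin's fixative can look diffuse after paraformaldehyde and formic acid, possibly because they are held too weakly to withstand processing.

Here the embedding medium is the choice that shapes the result, and collagen's periodicity is the feature at risk. The wrong medium could leave no period to measure, and healthy connective tissue might be called degraded.

Which medium is wrong cannot be deduced from collagen's strength or its behaviour in ethanol. It is an empirical finding, unexplained and lightly supported, that Technovit 9100 can remove the collagen peaks entirely, although both myofilament peaks survive at about 1.4 times native q. Paraffin after brief fixation retains weakened collagen peaks.

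I would choose paraffin, and pilot one slice at the intended thickness and exposure beside unprocessed tissue. I would fit the fifth and sixth orders, since the third can overlap muscle peaks, and report the period as altered by processing, expecting it to be slightly short.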